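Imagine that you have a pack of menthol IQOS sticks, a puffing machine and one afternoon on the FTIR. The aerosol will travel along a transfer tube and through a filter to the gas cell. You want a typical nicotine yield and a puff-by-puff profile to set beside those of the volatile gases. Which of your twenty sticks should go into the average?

Save the data from the very first sticks. Your instinct will be to write them off as conditioning, but those are the sticks whose nicotine peaks together with the other gases. As you work through the pack, it comes later and later. Nicotine may be settling in the path and evaporating afterwards, or the loaded filter may be slowing the flow and stretching a delay at the walls.

Could you reassure yourself with reference cigarettes? No, they show no growing lag, although build-up costs you sample with either product.

So begin with everything clean and run ten menthol sticks. For each, plot nicotine's delay against a volatile gas, and integrate right through the tail. Any yield you get from peak concentration is only a ceiling. Then clean up, change the filter and see whether stick eleven recovers the starting signal.

Averaging the first three or four gives you a usable yield, though I cannot promise that it beats the later ones for accuracy. If your plots are flat, average everything. If they slope, spend the remaining sticks on two freshly cleaned runs of three, with new filters, and three direct pad collections to check them.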